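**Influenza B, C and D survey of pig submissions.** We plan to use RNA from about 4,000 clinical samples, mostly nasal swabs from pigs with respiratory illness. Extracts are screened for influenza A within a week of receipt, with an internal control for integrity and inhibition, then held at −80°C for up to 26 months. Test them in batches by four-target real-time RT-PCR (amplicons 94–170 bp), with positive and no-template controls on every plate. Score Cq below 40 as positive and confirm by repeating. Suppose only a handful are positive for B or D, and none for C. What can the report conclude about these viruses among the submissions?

The report can conclude that influenza B and D were present but rare among these submissions, and that influenza C was not detected. Five confirmed positives in 4,000, for example, would be about 0.13%, with a 95% confidence interval of roughly 0.04–0.3%. Finding no C puts its upper 95% limit at about 0.08% of samples, or somewhat higher once clustering within herds is allowed for.

Could up to 26 months in the freezer have erased positives? For storage to explain so few detections, it would have to push most infected extracts below the detection limit. A sample starting at Cq 28 would need to lose roughly 99% of its amplifiable RNA merely to reach Cq 35, where it should still be detected. Purified RNA is stable for years at −80°C, and these extracts are checked for integrity and inhibition before they are frozen. Amplicons of 94–170 bp also tolerate considerable fragmentation, because only a short stretch has to remain intact. Even a loss of half the template would add just one cycle, affecting only samples already at the edge of detection. Storage under these conditions will not turn a common virus into a rare one.

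The plate controls establish that each run could amplify its targets and showed no sign of reagent contamination, while repeat testing guards against one-off late signals. Nasal swabs from pigs with respiratory illness are also suitable material for finding active influenza infection.

Report the number tested, the number confirmed and the confidence interval for each type, together with the Cq values and the number of herds contributing positives. Suitable wording would be: "Influenza B and D RNA was detected infrequently, and influenza C RNA was not detected, in approximately 4,000 porcine clinical submissions. Active infection with these viruses was uncommon in this diagnostic population during the study period."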